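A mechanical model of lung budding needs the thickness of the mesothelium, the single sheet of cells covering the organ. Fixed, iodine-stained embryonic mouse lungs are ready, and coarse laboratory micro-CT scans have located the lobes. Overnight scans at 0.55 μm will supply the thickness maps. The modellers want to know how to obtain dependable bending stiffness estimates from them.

Bending stiffness scales with thickness cubed, so blurred boundaries produce large errors. Sharp boundaries require tissue that keeps its shape across all projections. Yet high magnification means hours beside the source, where radiant heat can distort thin sheets. Neither waiting beforehand nor aligning afterwards prevents this.

It follows that you should intercept the heat. Surround the sample straw with a few snug layers of reflective Mylar. Inside, support the lung in cocoa butter, which images uniformly despite being crystalline. The shielding gain is uncertain, so image a spare with the film, then without.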